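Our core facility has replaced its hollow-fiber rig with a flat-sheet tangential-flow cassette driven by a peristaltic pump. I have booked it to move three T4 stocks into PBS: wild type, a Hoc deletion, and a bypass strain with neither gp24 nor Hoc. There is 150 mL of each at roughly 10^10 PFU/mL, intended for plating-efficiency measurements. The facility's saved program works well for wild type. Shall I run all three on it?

Use gravity size exclusion for the double mutant, collecting the void peak from Sepharose 4B in PBS. Plating will tolerate the dilution. Hoc seems dispensable, yet heads lacking it and gp24 can lose infectivity in hollow fibers. Your cassette also recirculates phage under pressure, though its effect is untested. Before trusting the program, pilot aliquots of both mutants alongside wild type and unpumped controls. Compare titer multiplied by volume before and after, since concentration masks losses. Process a whole stock only when repeated pilots preserve enough infectious phage.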